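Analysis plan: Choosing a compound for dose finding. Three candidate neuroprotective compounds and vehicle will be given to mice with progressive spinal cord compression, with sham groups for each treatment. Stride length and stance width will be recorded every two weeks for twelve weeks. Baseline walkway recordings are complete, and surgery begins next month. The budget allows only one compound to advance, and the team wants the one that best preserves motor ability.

Selection will rest on swimming and rotarod. A compound that spares movement but increases pain could produce guarded steps, so choosing by gait could discard the best candidate.

Both tasks will take place at the endpoint. Swimming minimizes paw loading, and speed will be distance divided by time during uninterrupted, wall-free swims at 25–30°C. Rotarod exposure is delayed as a precaution against rehabilitating the mice. After five daily 30-minute sessions at low speed, we will average three trials accelerating from 3.5 to 35 rpm, with a 500-second limit.

Each score will be divided by its matched sham mean. The compound that most improves both ratios over vehicle will lead, and disagreement between tasks will be reported as unresolved.

Von Frey and tail flick testing will precede surgery and accompany every later walkway session. If the leader shows poor gait with hypersensitivity, it will retain its motor rank, with pain flagged as a possible adverse effect. Because guarding would remain an inference, we will repeat its gait recordings under a non-sedating analgesic before committing funds.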